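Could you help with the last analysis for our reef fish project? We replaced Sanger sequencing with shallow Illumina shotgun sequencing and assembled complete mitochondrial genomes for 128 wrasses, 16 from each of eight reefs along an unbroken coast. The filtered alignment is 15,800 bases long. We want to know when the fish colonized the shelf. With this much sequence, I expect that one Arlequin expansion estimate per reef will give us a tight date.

Whole mitogenomes are still one locus, and the spatial expansion model still allows only one nonzero peak of pairwise differences. If yours have two, it may pass while dating whichever dominates each reef. I would proceed as follows.

1. Draw each reef's fitted curve over its observed distribution and mark any peak it misses. Combine the reefs too, then check that the combined peaks appear within reefs.
2. If one consistent peak fits well, keep τ and its bootstrap interval. If two recur, or τ forms two clusters, do not average.
3. In that case, run 1,000 spatial coalescent replicates each of one and two expansions, matching your sampling and peak positions. Start the second expansion from about 50 founders in an empty grid. Compare means, 95% envelopes and variation among individual runs with your data.
4. Convert supported peaks using years = mode × generation time/(2μ × 15,800). Use a range of whole-mitogenome rates per site per generation for μ.

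Evidence for dating two expansions this way is thin, so look for contact zones on a haplotype map and seek nuclear confirmation.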